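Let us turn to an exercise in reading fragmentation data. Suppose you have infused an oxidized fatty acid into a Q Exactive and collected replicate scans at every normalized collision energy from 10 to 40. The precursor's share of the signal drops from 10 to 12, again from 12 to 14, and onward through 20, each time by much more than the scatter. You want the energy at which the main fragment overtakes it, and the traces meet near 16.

A rushed answer would call that crossing unresolved and throw away good data. It is true that on a Q Exactive HF, lipid mediators often give practically the same spectrum at all settings below about 18. When that happens, a crossing extrapolated into the flat region means nothing.

But look at our precursor. It responds all the way down to 10, so there is no flat region to exclude. Keep every point, fit precursor and fragment separately, inspect the residuals, and report where the curves intersect. You have informative measurements on both sides.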